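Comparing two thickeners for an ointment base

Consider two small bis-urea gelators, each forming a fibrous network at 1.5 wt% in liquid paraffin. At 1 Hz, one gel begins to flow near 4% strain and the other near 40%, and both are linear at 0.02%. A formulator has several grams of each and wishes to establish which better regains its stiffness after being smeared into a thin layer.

Neither crossover predicts healing, and shearing just beyond them will not settle the question. A gel that flows at 100% strain may rebuild nearly all its stiffness, yet barely recover from the much larger strains of smearing. The likely reason is that moderate yielding separates fibres, whereas severe shear breaks them.

Measure the resting modulus G′₀ of each fresh gel at 0.02%. Impose seven 3-minute pulses, rising evenly from 100% to 700%, with 30 minutes at 0.02% after each. Express every recovery as 100 × recovered G′ / G′₀.

Next, remove the influence of earlier pulses by using separate specimens for 100%, 700% and any amplitude that gave roughly half recovery. Give each three or four cycles of 10 minutes of shear and 50 minutes of probing, matched between gels. Slip and ejection can imitate damage, so examine the rim and verify losses at another gap.

Quote mild and severe recoveries with their conditions, and favour the thickener that withstands severe shear. The 700% endpoint has only narrow support; the full recovery curve shows whether it suits these materials.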